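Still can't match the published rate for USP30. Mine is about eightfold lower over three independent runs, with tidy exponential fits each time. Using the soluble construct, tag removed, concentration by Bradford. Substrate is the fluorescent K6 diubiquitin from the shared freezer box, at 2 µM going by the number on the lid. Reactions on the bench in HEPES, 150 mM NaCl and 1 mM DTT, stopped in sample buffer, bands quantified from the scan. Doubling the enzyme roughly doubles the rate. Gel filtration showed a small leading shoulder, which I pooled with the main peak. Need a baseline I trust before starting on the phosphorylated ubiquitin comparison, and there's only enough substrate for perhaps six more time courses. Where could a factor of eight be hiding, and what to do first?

My best bet is two smaller factors multiplying: temperature and active enzyme concentration. If the paper used 37 °C, my bench could cost two- to threefold. Bradford error, inactive aggregate from the shoulder and partial oxidation could supply the rest. Doubling the enzyme would double the rate even if most were dead.

First, without spending substrate, I'll check the paper's temperature, buffer, construct and label position, then remeasure the enzyme by A280. I'll also reduce some with fresh 5 mM DTT, add a fivefold excess of ubiquitin propargylamide for an hour, and estimate the active fraction from the Coomassie gel shift. If it's low, I'll repurify, leaving out the shoulder.

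The number on the lid matters less, because well below Km the exponential rate constant is independent of substrate concentration. I should compare kobs divided by active enzyme concentration with the published kcat/Km.

Then I'll spend one time course under the published conditions and one repeating it, saving four and halving the volumes if the scan allows. If the first is still slow, the second goes to a comparison with fresh unlabeled K6 diubiquitin, to test the shared stock and its label.

A reproducible twofold gap needn't hold me up. The phosphorylation result is a ratio, so I need matched substrates run side by side with one enzyme aliquot.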